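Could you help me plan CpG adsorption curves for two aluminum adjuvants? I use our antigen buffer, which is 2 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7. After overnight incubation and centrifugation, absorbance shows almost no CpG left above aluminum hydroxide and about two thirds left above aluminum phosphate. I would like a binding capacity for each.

Establish that CpG stays dissolved before fitting either curve. Positive aluminum hydroxide should bind it, but negative aluminum phosphate should take up little. Your missing third may reflect LDAO, which at 0.05% can apparently precipitate unbound CpG in neutral saline without any cloudiness. A buffer-only control would also lose material, concealing the problem.

First, calculate the detergent contributed by all stocks. Take replicate aluminum-free CpG samples through your whole process with no LDAO, antigen carryover alone and the full 0.05%. Read A260 against matched blanks and divide by the detergent-free value. This test matters most, especially as the evidence is thin and not every lab sees the effect.

If recovery falls short, drop buffer ingredients individually to confirm the cause, then reduce or remove the detergent.

Once recovery is complete within replicate error, repeat both titrations using bound fraction = 1 − (supernatant concentration/control concentration). Fit only those data, and compare the outcome with each adjuvant's CpG-free zeta potential. Verify solubility and recovery again when you add antigen.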